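How long must one wait before "nothing happened" means anything? In growing yeast, the dye FM4-64 reaches the vacuole, a digestive compartment, in half an hour. As growth ceases, the trip takes hours, for unknown reasons, and the standard wait leaves the vacuole poorly labeled.

In the sea slug *Aplysia*, transport speeds suggest that tying a nerve should alter its peptide staining within a day. A clear change can take three, and appears as fading, probably from axon degeneration. In each case, a schedule built on a fast process makes a workable method seem useless.

**Worked case**

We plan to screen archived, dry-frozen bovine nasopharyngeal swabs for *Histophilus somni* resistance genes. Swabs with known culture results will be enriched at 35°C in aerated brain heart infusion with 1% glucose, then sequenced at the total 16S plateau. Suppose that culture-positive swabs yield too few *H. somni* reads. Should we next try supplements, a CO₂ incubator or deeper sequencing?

All three proposals retain a sampling time set by something faster than the target, so none tests whether it is merely late. Bulk growth supplies the clock here, as growing yeast and transport speeds did above. Sparse reads are the unlabeled vacuole or unchanged nerve. We might reject a usable medium and miss genes for lack of coverage. However, a species' share of a mixture can also fall, so the remedy is to locate a peak rather than wait indefinitely.

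Try a later harvest first. Whatever its pure-culture requirements, *H. somni* can be enriched in this broth, peaking at roughly 14 hours, after *Mannheimia haemolytica* (8) and total 16S (10) have flattened. These times are provisional. Incubate positive and negative swabs individually in 14 mL, and remove 1 mL at 0, 8, 10, 12, 14 and 16 hours, continuing if necessary. Run species-specific qPCR, and sequence at the time when *H. somni* is highest in the positives.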